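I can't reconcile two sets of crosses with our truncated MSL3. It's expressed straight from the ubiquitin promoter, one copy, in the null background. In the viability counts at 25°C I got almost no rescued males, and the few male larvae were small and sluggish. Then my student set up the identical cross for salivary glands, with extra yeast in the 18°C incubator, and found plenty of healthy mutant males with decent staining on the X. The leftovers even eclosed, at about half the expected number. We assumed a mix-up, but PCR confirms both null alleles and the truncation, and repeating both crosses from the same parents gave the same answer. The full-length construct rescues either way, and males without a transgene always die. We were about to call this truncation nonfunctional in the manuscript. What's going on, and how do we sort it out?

Your truncation is partly functional, and my first suspect is a higher dose in the cold. Unlike GAL4/UAS, Ubi-p63E transgenes can give more protein at 18°C than at 25°C, which could let a weak MSL3 rescue. That needs checking for your construct, which may also fold or assemble better at 18°C. Extra yeast or less crowding could also help weak males survive.

1. Cross at 18°C and 25°C, with and without yeast, at matched density. Count adult males against sisters until eclosion finishes.
2. Compare transgene RNA and protein across temperatures, including the full-length line and blotting a twofold dilution series. Use msl3 heterozygous males to avoid comparing sick and healthy larvae. More RNA at 18°C suggests expression, more protein alone suggests translation or stability, and equal protein suggests activity.
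3. Try two copies at 25°C. Rescue would mean that dose is limiting.

In the manuscript, report conditional partial rescue, with counts, protein levels and X staining under both conditions.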